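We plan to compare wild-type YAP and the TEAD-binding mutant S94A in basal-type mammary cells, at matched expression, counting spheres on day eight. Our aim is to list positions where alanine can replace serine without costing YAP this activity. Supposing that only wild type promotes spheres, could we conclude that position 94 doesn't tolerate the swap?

This resembles a risky inference, in which one substitution breaks several interactions and a single partner takes the blame. S94A does weaken association with SRF as well as TEAD, and it removes a sphere response that TEAD depletion increases. A claim that TEAD is required would therefore need TEAD knockdown with wild-type YAP.

But that error arises only when you name the partner responsible, and your list concerns positions. Both interactions may well suffer in your cells, and the swap costs YAP its activity whichever loss matters. So yes, run the comparison as planned, and on that result record that alanine at position 94 is not tolerated for sphere promotion.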